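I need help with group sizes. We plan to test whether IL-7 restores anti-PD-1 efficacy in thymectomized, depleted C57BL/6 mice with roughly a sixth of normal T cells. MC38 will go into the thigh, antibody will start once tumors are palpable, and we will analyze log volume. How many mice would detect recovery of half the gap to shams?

Your calculation assumes a deficit under very forgiving conditions. When a diminished supply already meets the need, topping it up changes little. Just-palpable MC38 can respond to anti-PD-1 even in severely lymphopenic mice, so your gap could be near zero, and IL-7 would look useless at any group size.

Establish the gap first. Pilot anti-PD-1 versus isotype in shams and depleted mice at several sizes, including 100–200 mm³, where some laboratories see responses in normal mice but not all do.

Failing a separation, pilot chemoradiotherapy at 100–150 mm³: 12 Gy locally and 4 mg/kg cisplatin for everyone, then 10 mg/kg antibody on days 2, 5 and 8. Shams can gain from blockade there while depleted mice do not. Calculate your numbers from the variance and half the host difference in whichever setting separates them.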